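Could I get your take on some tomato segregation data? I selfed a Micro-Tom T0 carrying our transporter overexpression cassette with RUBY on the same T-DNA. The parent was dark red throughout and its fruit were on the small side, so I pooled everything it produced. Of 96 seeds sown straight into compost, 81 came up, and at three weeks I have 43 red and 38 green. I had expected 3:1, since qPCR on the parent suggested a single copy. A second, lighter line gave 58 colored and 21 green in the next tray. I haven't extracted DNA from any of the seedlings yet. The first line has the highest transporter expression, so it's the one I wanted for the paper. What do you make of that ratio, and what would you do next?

Your first line fits 1:1, and my best bet is that the T-DNA transmits poorly through one gamete type, probably pollen. Even if all 15 missing seedlings were red, 58:38 would still miss 3:1 (p about 0.001), so poor emergence alone can't explain it. The lighter line is fine.

First, PCR about 20 green seedlings for both the transporter cassette and RUBY. Then cross red plants with wild type in both directions, scoring 50 to 100 progeny each way.

- With a transmission defect, the greens lack the T-DNA and one cross gives well under half red. Heavy RUBY expression, the transporter or a disrupted gene could be responsible. Small fruit would fit poor seed set. Maintain the line through whichever direction works.
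- With silencing, many greens carry the T-DNA. Recheck transporter expression and copy number before using the line.
- With a chimeric T0, less likely given its even color, the greens lack the T-DNA but red T1 plants segregate normally, so just advance a generation.

Self a dozen reds too, harvesting each separately and germinating on paper so every seed is counted.

For the paper, lead with the lighter line and at least one more independent event. The first can still contribute as hemizygotes compared with PCR-negative siblings, ideally alongside a similarly dark RUBY-only control to separate pigment effects from transporter effects.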